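I would have called short blunt DNA useless at activating the protease SPRTN, judging by the surviving band of its substrate, histone H1. But H1 does get cut, so near its end that the product can keep pace with the original. Labelling that end reveals the loss.

My other reading concerns Trichoderma, a fungus with a metabolite that can stop exactly where auxin does on a silica plate. Its different colour after staining gives it away. Both times, two substances occupy one spot until a second property separates them.

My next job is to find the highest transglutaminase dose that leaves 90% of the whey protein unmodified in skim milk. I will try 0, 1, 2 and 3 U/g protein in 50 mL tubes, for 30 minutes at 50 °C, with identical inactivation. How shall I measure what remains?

If I rely on retention time, products could hide among starting materials here as well. An HPLC whey peak would be my H1 band, linked casein perhaps my false auxin, and I would approve too high a dose.

Reversed-phase whey peaks can indeed grow while this enzyme removes monomers, probably because cross-linked species accompany them. I have no tail to label, so my second property will be size, which linking changes substantially. I will run non-reducing 4–20% SDS-PAGE with standards, calibrate the densitometry, and pass a dose only if replicates convincingly place its whey monomers at 90% or more of the heated blank.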